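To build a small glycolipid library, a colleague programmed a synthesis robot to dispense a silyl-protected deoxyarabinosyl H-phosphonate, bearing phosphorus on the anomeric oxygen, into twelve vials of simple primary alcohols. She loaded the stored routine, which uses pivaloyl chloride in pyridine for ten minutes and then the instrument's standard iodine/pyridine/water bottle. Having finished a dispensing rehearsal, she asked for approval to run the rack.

Replace pyridine with 2,6-lutidine in both the coupling stocks and the oxidiser bottle. At either stage, pyridine can displace this reactive sugar's activated phosphorus group, so every vial could accumulate substantial N-glycosyl pyridinium salt. Lutidine's crowded nitrogen attacks carbon much less readily.

Extend the coupling hold to roughly a day, and trigger iodine addition only when aliquots show complete coupling by ³¹P NMR. Budget for yields around 40%. Experience with this approach is confined to one sugar, so run a single vial before filling the rack.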